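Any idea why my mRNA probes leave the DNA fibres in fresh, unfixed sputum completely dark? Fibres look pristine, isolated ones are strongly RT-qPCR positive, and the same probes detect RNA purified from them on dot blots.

Most likely the RNA is there but inaccessible, and the fibres need a partial DNase I digestion. Sputum fibres are largely bundled neutrophil DNA coated with histones and other cationic proteins, and RNA within them may be buried, folded or paired with DNA. Both your RT-qPCR and dot blots use extracted RNA, so neither tests whether a probe can bind inside an intact fibre.

Treat unfixed aliquots with 0, 0.02, 0.05 and 0.1 mg/ml RNase-free DNase I for 30 minutes at 37°C in buffer containing magnesium and calcium, then rinse gently and hybridise. Choose the lowest dose giving clear signal on continuous fibres, since too much dissolves them. This can expose P. aeruginosa mRNA in sputum, but is less certain for host or other bacterial transcripts.

If it fails, spread sputum thinly on charged slides and compare no treatment, heat, protease, and protease followed by heat. Start with five minutes at 75°C in 50% formamide and 2× SSC, chill, then immediately add probe in your usual buffer. For protease, try proteinase K at 1 to 5 µg/ml for five to ten minutes at room temperature. Run a duplicate set fixed for ten minutes in 4% PFA, since opening the fibres can release the RNA. Rescue by heat points to base pairing, and rescue by protease to protein masking. Some fraying is fine.

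Include identically pretreated scrambled-probe, sense-probe and RNase A plus H controls, because these fibres are sticky and opening them exposes genomic DNA. Counterstain for DNA, since RNase H after DNase may remove the fibres themselves. Fixed cells that express the transcript will show whether your protocol works in situ.

If the fibres stay dark, the next suspect is RNA loss during hybridisation, as sputum is rich in RNases. Compare RT-qPCR before and after a mock hybridisation, and if the signal drops, fix immediately and add RNase inhibitor. Use DNase-treated extracts and a no-RT control, since carried-over DNA could explain both your PCR and your blots.

Finally, the RNA may be too fragmented or sparse to give visible spots, even though it's easily detected when concentrated on a membrane. In that case, use HCR or branched DNA amplification with the strongest pretreatment the fibres tolerate.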